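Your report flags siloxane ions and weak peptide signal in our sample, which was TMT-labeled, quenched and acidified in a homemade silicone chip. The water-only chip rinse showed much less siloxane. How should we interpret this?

Most likely, the reagents extracted uncured silicone oligomers from the chip. These barely dissolve in water, so a water rinse underestimates what the acetonitrile in the TMT step and the subsequent reagents can release. The siloxanes may be suppressing ionization, but the weak signal could also reflect peptides sticking to the silicone or, less likely, poor labeling.

Start with the existing data. Cyclic siloxanes at m/z 371.101, 445.120 and 519.139 also come from laboratory air. A steady background suggests that source, whereas chromatographic peaks with members 74.019 apart suggest injected material. Peptide loss mainly under those peaks points to suppression, while broader loss of hydrophobic peptides points to adsorption.

Then run the full reagent sequence without sample through both a chip and a tube, using your usual timings. Clean up both normally and spike them with equal amounts of labeled standard digest. Separately, pass that digest through a chip in aqueous buffer.

- If the chip blank contains siloxanes and weakens the spike, leaching is responsible. Cure the silicone thoroughly, soak it in several changes of ethanol or isopropanol over a day or two, and bake it dry before bonding. Flush with your working solvents before use. If siloxanes persist, test each reagent separately and move the offending step off the chip.
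- If the channels bubble or darken, check your quencher. Hydroxylamine followed by formic acid may damage silicone, though whether this releases siloxanes is uncertain. Repeat the blank in a fresh chip, quenching for an hour with Tris, pH 8, at about 50 mM final.
- If the spike looks normal but the digest passed through the chip is depleted, adsorption is responsible. Pretreat the channels with about 0.1% dodecyl maltoside, keep about 0.02% in the sample, and shorten contact times.
- If both look normal, search the original data with TMT as a variable modification. Labeling below about 95% calls for fresh reagent and a check that the pH is 8 to 8.5.

The fallback is to label, quench and acidify in low-bind tubes. For any remaining sample, try strong cation exchange cleanup, since neutral siloxanes wash through but can accompany peptides on C18. Existing ratios may still be usable where reporter signal is adequate.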